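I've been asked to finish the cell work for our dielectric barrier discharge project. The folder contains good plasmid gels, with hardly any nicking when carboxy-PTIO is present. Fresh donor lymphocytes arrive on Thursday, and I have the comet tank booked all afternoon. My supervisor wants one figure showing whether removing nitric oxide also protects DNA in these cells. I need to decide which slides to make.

The natural first try is plasma with and without scavenger. But what would equal tails tell me? Carboxy-PTIO can itself push lymphocyte comet damage to around 60%, where it stays after plasma, and naked DNA wouldn't reveal that. Reports are mixed, with no harm in some other cells and assays, so I must check ours.

I'll start with unexposed slides containing scavenger, solvent or buffer, plus a positive control, matching dose, embedding, time and temperature. If scavenger alone raises damage, I'll reduce it and recheck plasmid protection, or replace it. Without a clean baseline, nitric oxide's role stays undetermined.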